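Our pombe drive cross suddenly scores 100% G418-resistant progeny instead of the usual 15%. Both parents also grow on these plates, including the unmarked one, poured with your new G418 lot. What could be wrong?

The plates almost certainly aren't selecting, since the unmarked parent grows, and our new G418 lot is the first suspect. Set the 100% result aside.

Most likely there is too little active drug. Potency varies between lots, so check the certificate and stock calculation, aiming for 100 µg/ml active G418 in YES. Next, the drug may have been omitted or added to very hot agar, so repour with fresh stock added at about 55°C. Also check the base medium, because G418 works poorly in ammonium-based EMM. Use YES, or PMG if you need minimal medium.

To tell these apart, streak a known sensitive strain and a kanMX strain thinly on the suspect plates and on fresh YES with 0, 100 and 200 µg/ml of the new lot. Include the old lot if you have any, and read after two to three days at 30°C. If the fresh 100 works, that pour was faulty. If only 200 or the old lot works, the new stock is weak. Remake it, and if it still fails, send us the lot number and ask for a replacement. Include your unmarked parent too, and return to its frozen stock if it alone grows where the sensitive control dies.

You probably needn't repeat the cross. Keep the nonselective masters or spore suspension at 4°C and rescore on validated plates, replicating lightly because heavy transfers can look resistant.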